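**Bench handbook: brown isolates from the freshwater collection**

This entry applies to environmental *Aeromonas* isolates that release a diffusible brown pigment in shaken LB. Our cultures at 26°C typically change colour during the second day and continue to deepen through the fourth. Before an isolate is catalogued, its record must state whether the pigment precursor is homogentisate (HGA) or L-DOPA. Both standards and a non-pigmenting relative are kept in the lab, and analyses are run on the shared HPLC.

Most newcomers wait for a convincingly brown flask before sampling. By then HGA may be undetectable, probably because it has oxidized into products that are still polymerizing. The time of collection matters more than anything else below.

1. **Establish when colour begins.** Watch a trial culture or read its filtered supernatant at 400 nm, because onset shifts with strain and conditions.
2. **Collect at the first visible browning, without waiting.** Most of the HGA signal can be lost only a quarter of the way through darkening, and there may be little half a day before onset.
3. **Bracket that sample where possible, at spacings of 12 h or less.** The expected timing derives largely from one high-yielding strain, so this checks it for yours. Collect the non-pigmenting relative in parallel.
4. **Clear and preserve promptly.** Spin for 10 min at 16,000 × g, mix 100 µL of glacial acetic acid into each mL of supernatant, respin and keep at −20°C. Acid and cold slow oxidation, although other acidification methods may serve equally well.
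5. **Prepare the injection.** Make a threefold dilution in 10 mM acetic acid, then filter at 0.45 µm to protect the column.
6. **Separate the candidates.** Inject 20 µL on C18 (4.6 × 250 mm, 5 µm) with 10 mM acetic acid and methanol, 90:10, at 1 mL/min. Detect HGA at 290 nm and L-DOPA at 260–280 nm. Run standards, since HGA's retention time of about 8.7 min varies between systems.
7. **Confirm identity.** Other compounds can coelute, so spike with standard or use negative-ion electrospray (HGA, m/z 167; L-DOPA, m/z 196).
8. **Interpret against the relative.** Colourless cultures can also contain L-DOPA, so never assign the pigment from that peak alone. If a brown sample has no HGA, repeat earlier. The strongest proof of pyomelanin is losing both HGA and colour on deleting *hppD*, and regaining both on complementation.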